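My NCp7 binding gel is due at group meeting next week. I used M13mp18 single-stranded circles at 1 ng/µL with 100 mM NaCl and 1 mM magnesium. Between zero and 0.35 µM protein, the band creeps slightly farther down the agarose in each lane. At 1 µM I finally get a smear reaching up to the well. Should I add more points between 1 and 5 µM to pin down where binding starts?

Put your extra points below 0.5 µM, because that downward creep already indicates binding. NCp7 pulls each dilute circle into a particle small enough to outrun free DNA. You have about 3 µM nucleotides, so 0.35 µM is roughly one protein per nine nucleotides, where compaction peaks. The smear reflects a separate step, in which excess protein drives those particles to fuse. Keep the salt and magnesium, and plot migration relative to free DNA against protein concentration. Also repeat a just-smearing reaction with both partners diluted equally, which should move signal into the fast band.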